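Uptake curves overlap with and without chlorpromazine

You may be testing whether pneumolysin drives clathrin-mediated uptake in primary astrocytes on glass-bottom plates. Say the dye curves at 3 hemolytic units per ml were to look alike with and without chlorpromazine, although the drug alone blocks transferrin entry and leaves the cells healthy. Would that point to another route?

Do not rule out clathrin. In glia given higher pneumolysin doses, chlorpromazine increases cell injury and fails to block uptake. Your drug-only controls cannot show this.

Repeat at roughly 1 hemolytic unit per ml, a dose at which it does inhibit. While the dye is being taken up, determine the percentage of propidium iodide-positive cells with both agents present, and compare it with vehicle and each agent alone. If uptake drops without extra injury, credit clathrin with a role at that dose. If extra injury remains, rerun both assays with still less toxin.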